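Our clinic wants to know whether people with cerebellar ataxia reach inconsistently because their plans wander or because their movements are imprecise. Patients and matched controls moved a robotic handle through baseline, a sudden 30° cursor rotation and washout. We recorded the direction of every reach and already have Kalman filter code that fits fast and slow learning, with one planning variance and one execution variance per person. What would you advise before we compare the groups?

First, let the fast state's planning variance change across trials. It appears to grow with that state's size, and a fixed variance pushes the extra scatter into execution noise. If your groups use the fast process differently, that bias could resemble a disease effect.

Keep slow planning variance at s² and make fast planning variance s² + κ²x_f². In your filter, approximate x_f² by the fast state's squared predicted mean plus its variance. Refit everyone, alongside two versions with κ = 0: constant execution variance σ², and σ² + λ²(previous error)².

AIC may barely separate these, so subtract each person's noise-free model trajectory and calculate lag-one autocovariance in sliding windows of about 21 trials. Compare group averages with simulations treated identically. An early rise favors planning noise, because a disturbed plan persists. A dip favors execution noise, because a slip prompts an opposite correction.

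Support for scaling is modest and comes from healthy adults, so check each group separately and test parameter recovery by simulation. If it holds, compare σ², s², κ and trial-averaged fast planning variance.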